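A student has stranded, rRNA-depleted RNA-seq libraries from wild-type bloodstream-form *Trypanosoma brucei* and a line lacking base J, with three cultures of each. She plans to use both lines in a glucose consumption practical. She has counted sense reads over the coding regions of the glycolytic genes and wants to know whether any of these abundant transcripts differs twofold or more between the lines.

Depleted libraries contain 10–100 times more baseline antisense than poly(A) libraries, but similar sense coverage. When a fraction f of a signal rises k-fold, the total changes by a factor of 1 + f(k − 1). Antisense background makes f small, probably explaining why depletion misses J-dependent peaks. Termination surveys therefore need both preparations.

This student, however, is counting abundant sense transcripts. Each supplies nearly all its gene's reads, so f approaches 1 and the observed change approaches k. She should normalize her existing counts and run the usual differential expression test.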